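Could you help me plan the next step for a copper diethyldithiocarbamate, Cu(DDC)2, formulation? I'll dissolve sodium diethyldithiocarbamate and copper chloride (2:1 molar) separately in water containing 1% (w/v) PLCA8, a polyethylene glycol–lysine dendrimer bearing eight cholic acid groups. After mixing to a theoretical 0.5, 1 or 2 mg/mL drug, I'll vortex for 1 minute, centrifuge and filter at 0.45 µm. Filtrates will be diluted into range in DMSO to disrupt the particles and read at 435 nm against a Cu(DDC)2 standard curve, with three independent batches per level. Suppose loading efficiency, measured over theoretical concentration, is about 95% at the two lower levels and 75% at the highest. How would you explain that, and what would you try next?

Your filtrates contain polymer, while the standards presumably don't, so any polymer absorbance would count as drug. However, PEG, lysine and cholic acid have no chromophore at 435 nm, and DMSO should remove scattering from particles. Cu(DDC)2 absorbs strongly enough to need roughly a 50- to 100-fold dilution, leaving only 0.1–0.2 mg/mL polymer. Even a 5% error would need that to contribute a few hundredths of an absorbance unit, which is unlikely. The 1–2% water carried over should also matter little against DMSO standards.

Could the filter be taking the missing drug? A fixed adsorptive loss would hurt the lowest level most, which is the opposite of your pattern. Removal of coarse precipitate fits much better, since the unstabilised complex is practically insoluble in water.

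I would read this as the polymer running short of stabilising capacity. You recover about 0.48, 0.95 and 1.5 mg/mL as the polymer-to-drug mass ratio falls from 20:1 to 10:1 to 5:1, with the excess aggregating and being spun or filtered out. Next, try 2 mg/mL drug with 2% PLCA8, which should bring efficiency back towards 95%. Dissolve the pellet and filter residue in DMSO to account for the missing quarter, and check particle size and stability over several days. If extra polymer doesn't help, try slower addition with faster mixing.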